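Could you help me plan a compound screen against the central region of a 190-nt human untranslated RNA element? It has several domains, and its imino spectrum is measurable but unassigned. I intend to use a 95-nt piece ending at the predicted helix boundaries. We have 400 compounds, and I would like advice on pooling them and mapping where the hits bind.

Choose the construct by its imino spectrum before pooling anything, or your hits may bind a non-native fold. Trim both ends in 10-nt steps, then make asymmetric cuts, continuing past failures because shorter pieces can refold correctly. Compare each with full-length RNA under identical conditions. Between neighbours that differ, move one end a nucleotide at a time, since models can miss one decisive residue. Take the shortest piece with no new peaks and all core peaks, meaning native ones that persist in shorter pieces. Evidence for this sensitivity is limited, so let a NOESY overlay confirm your choice.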